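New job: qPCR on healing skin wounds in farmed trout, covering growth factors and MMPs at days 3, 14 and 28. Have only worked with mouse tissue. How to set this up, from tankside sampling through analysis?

Your mouse workflow mostly transfers, but watch for duplicated salmonid genes and temperature-dependent healing.

- Sample eight to ten fish per timepoint across replicate tanks, plus time-matched unwounded controls, recording water temperature.
- Euthanize with buffered MS-222, punch the wound edge and trim muscle consistently. Keep in ten volumes of RNAlater overnight at 4°C, then freeze.
- Bead-beat in TRIzol, then column-purify with DNase. Practice on spare skin, since scales resist homogenization.
- Check primers against all paralogs, requiring 90 to 110% efficiency, single melt peaks and clean no-RT controls.
- Test references such as ef1a, actb and rps20, keeping the two most stable across healing.
- Nucleated red cells pooling in wounds may add growth factor and MMP transcripts. That's uncertain in trout, so assay some blood too, and localize blood-positive targets before crediting skin cells.

Analyze ΔCq with wounding, day and their interaction as fixed effects and tank as random, then report fold changes against same-day controls.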